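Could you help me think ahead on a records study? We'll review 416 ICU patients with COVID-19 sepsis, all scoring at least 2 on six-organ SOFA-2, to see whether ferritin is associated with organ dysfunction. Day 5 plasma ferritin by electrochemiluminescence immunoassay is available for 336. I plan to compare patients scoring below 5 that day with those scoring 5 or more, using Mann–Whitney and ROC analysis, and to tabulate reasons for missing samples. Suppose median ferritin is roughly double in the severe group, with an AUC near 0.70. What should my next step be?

If I imagine this result proving wrong, my first suspect is the 80 missing patients. Tabulating reasons describes their absence without correcting it. But early deaths probably had high ferritin and high scores, and early discharges the reverse, so losing them would more likely weaken the association than create it. With 81% sampled, erasing an AUC of 0.70 would require a strongly reversed pattern among the rest. I find that unlikely, although the conclusion belongs to patients still present on day 5.

Could the assay hide something? Extreme ferritin values may be capped unless diluted, but they would still rank near the top, so these rank-based analyses would barely move.

What neither analysis can see is why ferritin is higher. It rises with inflammation and leaks from injured cells, and both chronic kidney disease and immunomodulatory treatment can relate to ferritin and severity. These could plausibly explain a good part of a twofold difference. The association would remain real, but ferritin might add little to routine information.

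I would accept a moderate, same-day association and next fit a prespecified logistic model with log ferritin, adjusting for age, sex, comorbidities, prior steroids or tocilizumab, and then C-reactive protein and lactate dehydrogenase. I would leave out oxygenation, platelets, bilirubin, creatinine and organ support, because they define the score. Comparing models with and without ferritin will show whether it adds information. I would not derive a clinical cutoff or claim prediction from this concurrent AUC.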